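Fluorescent reporters are meant to show how active a bacterial promoter is. When strongly expressed in E. coli in minimal medium, however, the reporter EcFbFP can fade while the promoter works steadily, partly because the protein is degraded. The gene seems to be switching off.

Metabolite profiling is meant to find molecules behind a drug's action. But the active molecule can decline within cells, possibly through export, and be too dilute to register in the medium. Ranking by cellular increase then misses it.

Both readings treat a level as a measure of supply, forgetting that loss also sets it.

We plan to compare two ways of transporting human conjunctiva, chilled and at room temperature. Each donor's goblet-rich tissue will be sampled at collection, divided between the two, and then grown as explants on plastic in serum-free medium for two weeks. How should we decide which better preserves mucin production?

| Case | Level observed | Route of loss | Error |
|---|---|---|---|
| Reporter | Brightness | Degradation | Supply understated |
| Metabolite | Cell content | Possibly export | Candidate missed |
| Goblet cell | Stained mucin | Possibly slow release of old stores | Supply overstated |

Both transport methods could thus look successful when neither is. Inspecting the medium helps with the metabolite, but is insufficient here, because old mucin can be secreted too.

Outgrowths can stain and release mucin even after losing detectable MUC5AC mRNA and most full-size protein. For each transport method:

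- Use RNA and protein from epithelium isolated at collection as the reference.
- On days 7 and 14, quantify MUC5AC transcript and the protein smear around 500 kDa and above.
- Measure cellular and secreted mucin separately, per total cell protein.
- Fail cultures that lack transcript, however well they stain.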